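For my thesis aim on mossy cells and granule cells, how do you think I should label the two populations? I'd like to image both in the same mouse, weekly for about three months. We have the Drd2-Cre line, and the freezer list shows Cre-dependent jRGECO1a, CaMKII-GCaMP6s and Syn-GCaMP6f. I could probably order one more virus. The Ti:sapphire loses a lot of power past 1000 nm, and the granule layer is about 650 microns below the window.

I'd image both populations with Syn-GCaMP6f and order Cre-dependent tdTomato to mark the mossy cells. Both can be excited at about 940 to 980 nm, whereas jRGECO1a would be dim with your laser, especially in the hilus below the granule layer.

1. Co-inject about 200 nl into dorsal dentate, comparing GCaMP at roughly 1 and 3 × 10^12 vg/ml in a few pilot mice. Use the lowest workable dose, since strong hippocampal expression can cause unhealthy cells and aberrant travelling calcium waves.
2. Start imaging three to four weeks later, taking separate granule and hilar planes. Save a red stack each week for registration.
3. Follow the pilot for the full three months, watching for filled nuclei, waves, prolonged field-wide events and rising baseline fluorescence.
4. Confirm that red hilar cells are GluR2/3 positive, because Drd2-Cre can also label interneurons.

If mossy cells take up too little GCaMP, inject Cre-dependent GCaMP6f as your new virus instead, alongside dilute Syn-GCaMP6f, though identification then rests on position and size. I'd use jRGECO1a only if you can borrow a 1040 to 1070 nm laser.

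Avoid the CaMKII-GCaMP6s, even though 6f misses more small events. Strong GCaMP6s expression can make granule cells hyperexcitable and cause seizures, often around weeks six to eight. If you need its sensitivity, pilot a roughly fiftyfold dilution, checking signal and mossy cell coverage. Safe doses are uncertain, so record 24 to 48 hours of video EEG weekly.

AAV can also kill newborn granule cells, so add a doublecortin stain to the pilot.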